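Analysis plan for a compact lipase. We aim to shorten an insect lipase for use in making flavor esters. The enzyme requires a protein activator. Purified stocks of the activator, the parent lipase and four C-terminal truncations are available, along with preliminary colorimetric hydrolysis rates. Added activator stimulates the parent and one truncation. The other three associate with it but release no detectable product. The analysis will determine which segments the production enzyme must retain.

The existing measurements were generated by combining proteins grown in separate cultures, leaving each lipase without its activator during folding. If the activator also prevents aggregation, a catalytically competent truncation could score as dead while retaining binding. The parent's response cannot exclude this, since its tail may enable recovery.

The primary comparison will therefore be co-expression versus mixing for every truncation. Complexes expressed from compatible plasmids will be recovered through an N-terminal lipase tag and cleared of aggregates by size exclusion. Both proteins will be quantified by calibrated densitometry. Assays will use equal lipase, with activator raised to a plateau. Activator alone and a co-expressed catalytic mutant will define background. Initial rates per enzyme will be scaled to the identically prepared parent.

Segments will be classed as dispensable in vitro when both routes give activity, as probable assembly aids when only co-expression does, and as probably required when neither does despite soluble, unaggregated complex. Missing activator will flag a binding or folding problem. Because support for rescue is limited, we will measure turnover before selecting a construct.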